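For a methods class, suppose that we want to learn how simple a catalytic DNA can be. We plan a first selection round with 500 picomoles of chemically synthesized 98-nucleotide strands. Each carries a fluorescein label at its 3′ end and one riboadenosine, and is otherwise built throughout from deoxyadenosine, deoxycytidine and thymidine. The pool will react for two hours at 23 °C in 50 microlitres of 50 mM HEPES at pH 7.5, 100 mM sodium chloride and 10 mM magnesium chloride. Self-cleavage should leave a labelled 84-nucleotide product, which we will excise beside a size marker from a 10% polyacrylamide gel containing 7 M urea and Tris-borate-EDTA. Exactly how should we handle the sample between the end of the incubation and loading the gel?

What would I ordinarily do? I would add EDTA and denaturant, heat to about 90 °C, and load. But in a first round, true cleavage products will be extremely rare, and any inactive strand that breaks to about 84 nucleotides will be collected with them. Each step has to justify the background it might create.

What could heating break? The ribose linkage is vulnerable, particularly while magnesium is free. EDTA largely deals with that, but chemically synthesized DNA also carries some abasic sites, and heat promotes both scission at those sites and further depurination. Breaks near the riboadenosine could give labelled fragments that run with the product, and EDTA would not prevent them.

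Do I need heat to unfold this pool? It contains no guanine, so there are no G-C pairs or G-quadruplexes. Its A-T-paired structures should melt readily in denaturant once magnesium is chelated, releasing the short cleaved fragment. Could the cytosines form i-motifs? Those generally need more acidic conditions than this buffer or the gel provides. Heating thus offers little benefit to set against the risk.

How much EDTA is enough? The reaction holds 50 µL × 10 mM = 500 nmol of magnesium. Adding 100 µL of stop solution containing 20 mM EDTA supplies 100 µL × 20 mM = 2,000 nmol, a comfortable excess.

Should I precipitate to remove salt? After that addition, sodium chloride is 100 mM × 50/150, or about 33 mM, which a wide preparative well should tolerate. Precipitation would add handling and a chance of losing rare molecules.

So what would I do? At two hours, I would add 100 µL of 90% formamide containing 20 mM EDTA at pH 8 and a trace of bromophenol blue, and mix thoroughly. I would leave it for about five minutes at room temperature and load it all, without heating, into a freshly flushed wide well of the pre-run gel, with the marker in the same buffer. I expect clean separation, probably with no visible product band yet. I am confident that heat is unnecessary, though less sure how much background omitting it will save.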